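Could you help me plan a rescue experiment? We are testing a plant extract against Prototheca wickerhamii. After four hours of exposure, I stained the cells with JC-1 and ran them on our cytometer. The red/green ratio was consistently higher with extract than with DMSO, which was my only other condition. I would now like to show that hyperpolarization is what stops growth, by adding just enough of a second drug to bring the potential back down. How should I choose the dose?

First stain vehicle, extract and CCCP samples together, using several concentrations of this depolarizing control. In P. wickerhamii, CCCP can raise the ratio, so you may have no hyperpolarization to rescue. Evidence for this is limited, so check your cells by dividing each background-corrected red/green ratio by the vehicle's. CCCP values clearly below 1 provisionally support your reading. Otherwise, report only possible mitochondrial perturbation of unknown direction, without inverting the scale. Choose a rescue dose only after a second potential probe, passing its own uncoupler control, confirms hyperpolarization.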